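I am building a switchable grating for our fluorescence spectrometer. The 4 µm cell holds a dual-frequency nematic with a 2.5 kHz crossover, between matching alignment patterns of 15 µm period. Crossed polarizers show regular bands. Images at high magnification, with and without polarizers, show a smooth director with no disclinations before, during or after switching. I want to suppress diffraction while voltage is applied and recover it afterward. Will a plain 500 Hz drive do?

Yes, use 500 Hz directly. A preliminary sweep through crossover is useful when a cell holds a metastable disclination network, which can partly return after low-frequency drive ends. Your images show no such network. The bands are just the smooth rotation imposed by the surfaces, so there are no lines to destabilize.

At 500 Hz the dielectric anisotropy is positive, and the field stands the director upright. Raise the amplitude while monitoring the first diffraction order, and stop when it is weak enough. Switch off, and the anchoring will restore the grating.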